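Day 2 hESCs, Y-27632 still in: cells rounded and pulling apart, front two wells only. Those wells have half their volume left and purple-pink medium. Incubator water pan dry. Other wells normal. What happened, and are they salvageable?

Those two wells evaporated because the water pan ran dry, with the front of the plate most exposed to dry air from the door. Losing half the volume roughly doubles the osmolality, which shrinks cells and pulls them apart, and the concentrated bicarbonate makes the medium alkaline, hence the colour. Normal neighbouring wells argue against a CO2 failure or a problem with the Y-27632.

Cells that are still attached may recover, but that is a severe insult. If the other wells hold the same cells, I'd discard these two. Either way, exclude them from any experiment.

1. Refill the pan with warm sterile water, check that the plate lid is seated, and look underneath for a leak. Check other plates too, especially those near the door.
2. If you need these cells, add about half the original volume of warm, fresh medium slowly down the wall and return the plate for 15 to 30 minutes. This steps the osmolality down, so the cells are less likely to swell and burst.
3. Gently replace everything with a full volume of fresh medium containing 10 µM Y-27632, without washing or passaging.
4. Feed the normal wells as usual and withdraw their Y-27632 if they have formed small colonies.
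5. Look again tomorrow. If the rescued cells have flattened and rejoined, withdraw Y-27632 and feed daily. If they are still round or mostly floating at 48 hours, split a healthy well or thaw another vial.

Give any survivors a passage or two and check for differentiation before using them. Avoid banking from them if you can, or karyotype first, because heavy cell loss can favour abnormal variants. If the wells held unique clones, keep feeding for a week, as a few survivors can be enough.

To prevent a repeat, top up the pan on a fixed day each week, keep plates towards the back, and fill unused wells with sterile PBS.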